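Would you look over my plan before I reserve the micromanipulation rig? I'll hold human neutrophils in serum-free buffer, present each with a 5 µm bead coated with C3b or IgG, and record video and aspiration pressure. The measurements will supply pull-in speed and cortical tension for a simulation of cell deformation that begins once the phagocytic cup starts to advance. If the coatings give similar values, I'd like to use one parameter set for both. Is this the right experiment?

Use the micropipette as planned, and share the parameters if the values agree within the precision your simulation needs. Similar speed and tension are what you should expect from these coatings.

Trouble arises when someone reads that similarity as equal uptake efficiency. In suspension, neutrophils leave a larger share of bound C3b beads outside, and measuring that share takes samples with and without an external quencher. Your simulation begins with a cup already advancing, so beads that never trigger engulfment do not enter it. Whatever accounts for the contrast between the assays, the pipette measures the quantities you need.

Keep bead size, medium and temperature constant, and record the coating densities. Alternate the coatings within each donor's session so that cell aging affects both equally. Align the recordings at the start of cup advance, obtain speed from bead position over time, and calculate tension from aspiration pressure and the pipette and cell radii. Compare the values within donors, then fit the model to those traces. Go ahead and reserve the rig.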